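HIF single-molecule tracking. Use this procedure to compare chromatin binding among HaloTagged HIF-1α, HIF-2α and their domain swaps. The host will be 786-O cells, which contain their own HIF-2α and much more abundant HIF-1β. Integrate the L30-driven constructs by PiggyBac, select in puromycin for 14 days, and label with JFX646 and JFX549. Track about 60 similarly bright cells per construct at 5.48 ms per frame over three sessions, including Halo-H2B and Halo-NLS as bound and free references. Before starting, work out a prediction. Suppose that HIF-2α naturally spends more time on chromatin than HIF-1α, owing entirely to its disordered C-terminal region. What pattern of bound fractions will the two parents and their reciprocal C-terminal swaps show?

The straightforward prediction is that the bound fraction follows the C-terminal region. A protein that spends more of its time on chromatin will have more molecules bound at any instant, so HIF-2α should exceed HIF-1α, and exchanging their C-termini should exchange their positions.

This could fail if something in the host limited binding for all four constructs. HIF-α must pair with HIF-1β to bind its DNA sites, and the tagged proteins have to share that partner with endogenous HIF-2α. If HIF-1β were scarce, many tagged molecules would remain unpaired and mobile, compressing the differences and making the bound fraction depend on expression level.

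Here, however, HIF-1β is much more abundant than endogenous HIF-2α, and L30 is a fairly weak promoter, so the partner is unlikely to run short. All constructs face the same endogenous competitor, and choosing similarly bright cells keeps their expression comparable. In addition, 786-O cells lack functional VHL, so all four proteins escape the usual oxygen-dependent degradation.

The straightforward prediction therefore holds. All four should fall between the free Halo-NLS and bound Halo-H2B references. HIF-2α and HIF-1α carrying the HIF-2α C-terminus will show similar, higher bound fractions, while HIF-1α and HIF-2α carrying the HIF-1α C-terminus will show similar, lower ones.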